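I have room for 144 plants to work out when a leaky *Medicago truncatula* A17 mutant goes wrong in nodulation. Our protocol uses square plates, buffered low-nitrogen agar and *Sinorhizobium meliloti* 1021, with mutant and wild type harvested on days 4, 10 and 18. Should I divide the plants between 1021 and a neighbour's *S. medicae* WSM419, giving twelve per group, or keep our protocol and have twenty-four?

Your second option treats a single conventional strain as the definition of normal. Any handicap in such a stock gets folded into the phenotype, and larger groups only measure the mixture more precisely. Protein engineers encounter this with *E. coli* K-12: its leftover surface-sugar genes can hamper the attachment of foreign sugars to proteins, making a serviceable pathway look poor.

For you, the stock is 1021 and the pathway is the mutant's remaining symbiotic capacity. As it happens, A17 does better with WSM419. With 1021, a leaky mutant can lag by as much as a week, so you might diagnose failed initiation and never see its later problems. Nobody knows why, and with evidence from only one allele, I wouldn't count on that size.

Divide the plants. The partner can change when a weak allele appears to fail, without disturbing wild-type timing. Apply the two strains on the same day at equal density, and keep separate counts of primordia, white nodules and pink nodules at each harvest. Compare mutant with wild type within each strain, then test the genotype-by-strain interaction. Use the defects present with both to assign the stage, and describe an early lag found only with 1021 as a property of that pairing.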